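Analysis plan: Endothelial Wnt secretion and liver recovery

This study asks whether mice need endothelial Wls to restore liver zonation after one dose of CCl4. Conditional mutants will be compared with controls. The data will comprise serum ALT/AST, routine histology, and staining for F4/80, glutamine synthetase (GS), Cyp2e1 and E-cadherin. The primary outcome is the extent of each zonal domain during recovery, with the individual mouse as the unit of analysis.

Only cohorts injured before deletion will enter the repair analysis. Earlier deletion can abolish detectable injury despite residual Cyp2e1, leaving no repair to measure. Cdh5-CreERT2;Wls(f/f) and Cre-only mice will therefore receive CCl4 or vehicle on day 0, followed by tamoxifen on three successive days.

Initial injury will be analyzed first. It will never be inferred from zonal markers, since zonation mutants range from protected to fully susceptible. We will compare day 2 ALT/AST rises over each genotype's vehicle baseline, supported by necrosis and perivenous F4/80 scores on days 3–5. Unless these are comparable, later differences will not be attributed solely to repair.

GS, Cyp2e1 and E-cadherin domains will then be compared around days 5, 7 and 15, with vehicle groups showing the effect of deletion alone. Perivenous E-cadherin will count as abnormal only if it outlasts the normal spread on days 2–5.

Because the supporting evidence is limited, a pilot will check injury in our colony with an earlier bleed. Conclusions will cover only this dose and endothelium as a whole.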